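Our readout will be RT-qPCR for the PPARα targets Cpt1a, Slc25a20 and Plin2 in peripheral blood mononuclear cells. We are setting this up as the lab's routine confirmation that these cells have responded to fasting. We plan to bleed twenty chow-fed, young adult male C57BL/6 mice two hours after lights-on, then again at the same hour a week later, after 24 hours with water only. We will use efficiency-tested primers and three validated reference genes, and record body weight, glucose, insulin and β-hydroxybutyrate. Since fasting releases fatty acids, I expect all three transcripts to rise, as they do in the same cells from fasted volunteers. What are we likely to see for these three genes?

I first need a real contrast between fed and fasted. Two hours after lights-on, the mice have recently finished their night's feeding, and 24 hours without food is a severe fast for them, so fatty acids and ketones should rise. Matching the hour handles time of day, and a week should allow substantial recovery from a modest bleed. The primers and reference genes cover amplification and RNA input.

But am I collecting the same cells both times? PBMCs are a mixture, and a fast this long raises corticosterone and changes leukocyte trafficking. Circulating monocytes fall sharply as they are held in the marrow, and lymphocyte subsets leave the blood to differing degrees. A day's fast is much milder for a person, so the volunteers' result need not transfer.

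That matters if the cell types express my targets unequally. Plin2, a lipid droplet gene, is likely to be weighted towards monocytes. Suppose, for illustration, that they express ten times as much as other cells and fall from 10% to 2% of the sample. The average drops from 1.9 to about 1.2, enough to erase a 1.6-fold induction in every cell. Reference genes cannot correct this, because they can stay perfectly stable while the mixture changes.

Could induction simply overwhelm that shift? In liver I would expect it to, but blood cells have far less PPARα, so I can only count on a modest response. Cpt1a and Slc25a20 serve fatty acid oxidation across cell types and may be less affected, although I don't know their distribution here. Weight, glucose, insulin and β-hydroxybutyrate will confirm that the animal fasted without showing whether these cells responded.

So I cannot count on all three rising. Cpt1a is my best bet for an increase, Slc25a20 may rise modestly, and Plin2 is most at risk of staying flat or falling. None of those bulk results would by itself establish or exclude a response within cells. Before adopting the assay, I will count subsets by flow cytometry at both bleeds and measure the three transcripts in one sorted, abundant population such as B cells, pooling blood if necessary.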